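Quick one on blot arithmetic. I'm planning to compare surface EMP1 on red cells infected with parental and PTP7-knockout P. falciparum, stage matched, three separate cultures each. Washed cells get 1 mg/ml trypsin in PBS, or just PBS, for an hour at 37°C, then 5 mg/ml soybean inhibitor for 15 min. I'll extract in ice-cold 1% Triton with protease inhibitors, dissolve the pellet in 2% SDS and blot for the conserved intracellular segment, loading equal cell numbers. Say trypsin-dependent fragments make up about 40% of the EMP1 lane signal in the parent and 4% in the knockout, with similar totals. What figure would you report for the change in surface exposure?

Let's start with what the antibody sees, which is the intracellular tail. Trypsin outside an intact cell removes the ectodomain and leaves a shorter, protected fragment, while internal EMP1 stays full length. With no surface EMP1, we would expect the trypsin and PBS lanes to look alike. The knockout is close to that, and its similar total argues against simple loss of the protein from this fraction.

Could trypsin get inside and give us false surface signal? To explain the difference, it would need to reach a large share of the parent's internal EMP1 while sparing the knockout's. Red cells normally stay sealed under this digestion, and we have matched stages and added inhibitor before detergent. Trypsin inside would also attack the tail itself, tending to destroy signal instead of leaving the usual protected fragments. Substantial leakage is therefore unlikely, and reprobing for a protein exposed to the red cell cytoplasm, such as SBP1, would confirm that. A little leakage contributing to the knockout's 4% would only make us understate the defect.

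We might also worry that small fragments transfer better than full-length EMP1. That could distort the absolute percentages, but it affects both lines. Even if fragments were overcounted twofold, the corrected fractions would be 25% and about 2%, giving a 92% reduction and essentially the same answer.

So we divide 4 by 40 and get 0.10. We would report about a 90% reduction in surface-exposed EMP1, or roughly tenfold less than the parent, measured as the trypsin-cleavable share of Triton-insoluble, SDS-soluble EMP1. The absolute drop is 36 percentage points, and similar totals mean the amount exposed per cell also falls roughly tenfold. We would give the spread across the three cultures alongside it, since the faint 4% signal limits precision.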